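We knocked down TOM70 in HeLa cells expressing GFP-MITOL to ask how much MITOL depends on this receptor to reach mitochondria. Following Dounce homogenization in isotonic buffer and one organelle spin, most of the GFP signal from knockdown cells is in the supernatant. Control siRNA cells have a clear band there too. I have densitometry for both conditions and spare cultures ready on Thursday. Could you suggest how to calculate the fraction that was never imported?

Counting all supernatant MITOL as unimported could overstate import failure, especially in your controls. MITOL can reach mitochondria and then detach during fractionation, possibly through continuing p97 activity. TOM70 depletion can also disperse it for real, so you must distinguish the two.

On Thursday, lyse half of each harvest with 10 µM of the p97 inhibitor NMS-873 and half with vehicle. Add it to the buffer only, since pretreatment interferes with relocation in cells. Keep samples chilled, promptly discard nuclei, and sediment at 3,000 × g and then 100,000 × g.

Blot matching cell equivalents of input, both pellets and final supernatant for MITOL, TOM20, PMP70 and LDH. Once the fractions add up to the input, calculate supernatant/(both pellets + supernatant).

A drop with inhibitor suggests release in the homogenate, however clean TOM20 looks. What remains is not automatically unimported, because protection by the inhibitor itself is unproven. If nothing drops, test other doses and longer bench delays. Finally, image the GFP in living cells. Diffuse signal specific to the knockdown would support a real targeting defect.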